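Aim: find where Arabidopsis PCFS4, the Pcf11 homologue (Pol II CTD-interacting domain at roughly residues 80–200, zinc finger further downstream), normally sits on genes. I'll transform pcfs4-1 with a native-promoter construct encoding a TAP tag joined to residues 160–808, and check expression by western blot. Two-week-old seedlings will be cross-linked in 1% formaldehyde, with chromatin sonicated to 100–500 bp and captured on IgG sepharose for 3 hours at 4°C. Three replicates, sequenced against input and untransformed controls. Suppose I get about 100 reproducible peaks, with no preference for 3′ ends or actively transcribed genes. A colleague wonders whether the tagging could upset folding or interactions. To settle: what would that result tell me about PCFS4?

Your colleague's concern is reasonable, since a TAP tag adds roughly 20 kDa and could obstruct a nearby binding surface. Such tags are often tolerated, though, and the larger change is in what you have attached it to. Starting at residue 160 removes about 80 of the 120 residues of the CTD-interacting domain. That domain is a compact helical bundle, and its last third is very unlikely to fold or bind the Pol II CTD alone. You would be deleting the main expected route by which PCFS4 reaches transcribed genes.

Your checks would not reveal this. The native promoter governs expression, the western shows that a fusion of the expected size accumulates, and the pcfs4-1 background supplies no normal protein to compensate. The retained zinc finger and other regions might still provide some recruitment through RNA or processing partners, but you cannot assume that this reproduces the normal distribution.

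Formaldehyde and IgG capture could also produce peaks, because a poorly targeted nuclear protein can be cross-linked to whatever accessible chromatin it meets. Untransformed plants control for chromatin sticking to the beads, but not for contacts made by the tag or fragment. Such contacts can be reproducible and could plausibly account for a set as small as 100 peaks.

The result would therefore tell you where this truncated fusion cross-links, and very little about where PCFS4 normally sits. The lack of preference for 3′ ends or active genes is what losing CTD binding could readily produce, so it would not show that PCFS4 acts independently of Pol II. Rebuild the construct with residues 1–808 and a flexible linker, and confirm that it rescues the mutant's late flowering and altered FCA processing, which also addresses your colleague's concern. Include a nuclear tag-only control, and keep the 160–808 line as a deletion comparison for the full-length map.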